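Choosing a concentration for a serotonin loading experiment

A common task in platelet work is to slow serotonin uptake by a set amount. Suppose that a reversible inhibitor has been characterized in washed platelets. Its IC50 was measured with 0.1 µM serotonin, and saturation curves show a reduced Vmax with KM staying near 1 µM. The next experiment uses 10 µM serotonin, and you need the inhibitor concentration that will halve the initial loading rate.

KM estimates from inhibited uptake are often noisy enough to conceal a real decrease. Abundant serotonin drives the transporter into its inward-facing state, so an inhibitor favoring that state can look noncompetitive yet become roughly threefold more potent. Reusing the old IC50 would then suppress loading too much. That magnitude rests on few compounds, so measure your own. Run full inhibition curves together at 0.1 and 10 µM serotonin, with linear uptake and matched preincubation. Compare the IC50 values before naming a mechanism, and dose from the 10 µM curve.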